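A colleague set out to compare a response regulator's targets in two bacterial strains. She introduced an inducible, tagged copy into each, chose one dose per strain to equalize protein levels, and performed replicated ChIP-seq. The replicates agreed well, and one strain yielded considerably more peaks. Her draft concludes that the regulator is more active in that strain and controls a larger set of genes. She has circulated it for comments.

Matching protein and comparing lists is customary, but it leaves phosphorylation uncontrolled. The phosphorylated fraction can vary around fivefold between strains, and either list may be missing shared sites. The longer list could even belong to the less phosphorylated strain, since some regulators then gain non-promoter peaks while their promoter peaks weaken.

She should repeat the experiment with both strains at a low dose and one about fourfold higher, including untagged and uninduced controls. For every condition, she should measure abundance by Western blot and the shifted share of total regulator on Phos-tag gels, using chilled, unboiled samples.

Sites meeting uniform thresholds in both strains, at whichever dose, count as shared. She should replace peak totals with per-site enrichment comparisons for each dose, split into promoter and non-promoter classes and interpreted against phosphorylation. Weak peaks that strengthen with induction over identical DNA would suggest a global activity difference.

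These patterns have not held in every laboratory. She should check which peaks move when the more phosphorylated strain loses its kinase, and consult mutant transcriptomes before claiming regulation.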